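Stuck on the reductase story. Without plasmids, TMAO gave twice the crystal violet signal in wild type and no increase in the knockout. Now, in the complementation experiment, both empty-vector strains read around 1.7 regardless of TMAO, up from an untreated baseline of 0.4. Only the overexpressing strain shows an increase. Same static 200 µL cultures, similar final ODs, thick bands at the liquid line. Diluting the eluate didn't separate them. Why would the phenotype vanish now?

Most likely those thick bands are hiding the phenotype. TMAO respiration should mainly add biofilm on the oxygen-poor well bottom, while carrying a vector can inflate the ring at the liquid line. Dissolving everything sums the two, and diluting can't separate them. Your original gain of 0.4 would be only about 1.2-fold on a baseline of 1.7, easily lost in scatter. The overexpressor may respond strongly enough to show anyway, but I wouldn't call it complementation until the controls behave.

Next time, photograph the stained, dried wells from the side and below before adding solvent, and score ring and bottom separately. Look for a darker bottom with TMAO in empty-vector wild type but not in the knockout.

For numbers, try pipetting 50 µL of 30% acetic acid onto the bottom without touching the walls. Leave it covered and unshaken for 15 minutes, then transfer it all into 50 µL of solvent in a fresh plate. Dissolve the ring in 250 µL for 15 minutes and transfer 100 µL. Read at 590 nm, subtract matching blanks, and multiply by dilution factor and extraction volume. This split is unvalidated, so check that it clears the bottom, spares the ring and sums to parallel whole-well extractions. Otherwise, quantify the bottom from images.

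The heavier ring could come from the antibiotic, the vector itself, or an added inducer or solvent. Run wild type and knockout without plasmid, both with empty vector, and the complemented strain, each with and without TMAO. Test the plasmid strains with and without antibiotic, using washed, OD-matched selected overnights. Add any inducer or solvent to extra plasmid-free wells. Stain a duplicate plate at half your usual incubation time, before the bands build up.

If dropping the antibiotic restores the baseline and response, run the assay that way, and check plasmid retention on selective and plain agar. If only the vector strains stay high, try a lower-copy backbone. If the inducer or solvent raises the signal, reduce it and match it across wells. Should the plasmid-free strains be high with no additions, check the medium batch and plate type.

Confirm complementation independently by measuring trimethylamine production. The best fallback is a single chromosomal copy under its native promoter, or restoring the original locus, which avoids both selection and overexpression.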